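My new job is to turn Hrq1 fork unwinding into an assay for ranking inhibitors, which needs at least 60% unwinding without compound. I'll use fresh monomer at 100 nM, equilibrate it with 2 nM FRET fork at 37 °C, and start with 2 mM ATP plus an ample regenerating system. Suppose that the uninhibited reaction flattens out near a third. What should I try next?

Running out of fuel is the first thing people would suggest, but the regenerating system should prevent it.

I could adjust every concentration and still leave one choice untested, namely which component goes in last. That choice sets the conditions the enzyme experiences beforehand, and their influence can last into the measurement. An apparent ceiling may then belong only to the procedure.

In my plan the helicase spends its wait with DNA and without nucleotide. For Hrq1 this is the less productive order, even when it is monomeric, although I can't say why. I might otherwise waste weeks repurifying it, or abandon it as too feeble for screening. Adding a strand to block reannealing could even make matters worse by trapping enzyme.

So my next experiment would be to swap the order. I'll incubate Hrq1 with ATP and magnesium for five minutes at 37 °C and start with the fork, alongside the original order with an equal wait. Final concentrations will match, including 10 mM magnesium and the regenerating system. The swap can lift a plateau like this to about 70%, which would meet our target, but I need to confirm that in our buffer. If it does, I'll fix that order and timing for all compounds. Only if the two orders agree will I move on to reannealing and inactivation.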